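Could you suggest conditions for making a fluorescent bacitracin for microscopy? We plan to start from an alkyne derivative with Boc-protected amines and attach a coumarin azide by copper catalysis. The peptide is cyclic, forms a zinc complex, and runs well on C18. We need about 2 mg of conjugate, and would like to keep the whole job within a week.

The zinc complex tells me that your starting material can grip a metal, and your reaction depends on a small supply of one. When binding sites outnumber catalyst ions, the substrate may shut down its own reaction. A peptide that holds zinc may well hold copper, and Boc on the amines leaves its other donor groups in place. You might recover only alkyne and blame the dye.

Another metal-binding peptide, caspofungin, can give no product even when Boc-protected, probably because it sequesters copper, and 2,2′-bipyridine can rescue it. Experience varies between labs, and for bacitracin this is only a suspicion, but I would start with the ligand.

Use roughly 8 mM peptide and two equivalents of azide in DMF under argon. Try 0.2 equivalents of copper(I) iodide premixed with 0.2 of bipyridine, plus 0.4 of sodium ascorbate, treating these loadings as provisional. Run a tiny ligand-free reaction alongside, and compare them by LC-MS at two hours to see whether the ligand matters. If both stall, test more copper-ligand complex, or THPTA or TBTA, before scaling up.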